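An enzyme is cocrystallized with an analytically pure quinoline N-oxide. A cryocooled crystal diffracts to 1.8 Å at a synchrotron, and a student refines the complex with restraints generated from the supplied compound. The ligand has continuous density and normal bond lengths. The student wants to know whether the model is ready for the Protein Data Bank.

**Question 1. Do these observations establish the ligand's identity?**

They do not. Purity describes the stock, and normal bond lengths largely reflect restraints. The oxygen can relocate from nitrogen to a ring carbon, most likely forming the 2-quinolone, while the ring still fits well. Irradiation is the inferred cause, but the evidence is slight and gives no frequency.

**Question 2. How should the student find the oxygen?**

The student should compute a simulated-annealing omit map without the ligand or site waters, rule out a flipped ring, and inspect its whole edge. In the N-oxide difference map, negative density on oxygen alone suggests loss. An accompanying positive peak 1.2–1.4 Å from an adjacent carbon suggests migration. Both isomers then need identical refinement with their own restraints, judged by local peaks, oxygen B-factors and hydrogen bonding. R-free cannot decide.

**Question 3. What should be deposited?**

The entry should contain the species seen in the density, correctly defined, and mention the compound added. The N-oxide stays if oxygen remains on nitrogen, or, with the uncertainty stated, if the map cannot distinguish them.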